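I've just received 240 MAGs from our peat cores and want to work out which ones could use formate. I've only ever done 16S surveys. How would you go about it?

I'd annotate all 240 MAGs with profile HMMs, then judge each formate gene by its neighbours and the pathways around it. Unlike 16S work, you'll be searching proteins, and a hit alone rarely tells you which way the reaction runs.

Start with CheckM2, keeping MAGs at least 50% complete with under 10% contamination, and classify them with GTDB-Tk. Predict proteins with Prodigal, prefix their IDs with the MAG name, and run KofamScan with its built-in thresholds. Allow a day or two on 16 cores, then look for these groups:

- Respiratory formate dehydrogenases (fdnGHI or fdoGHI) suggest formate is an electron donor, especially alongside a terminal reductase.
- NAD-linked enzymes, either the molybdenum-containing Fds complex or the metal-independent type, suggest oxidation, though not necessarily growth.
- In methanogens, fdhAB together with mcrA points to methane production from formate.
- Formate dehydrogenase with fhs and acsAB suggests the Wood-Ljungdahl pathway. On its own, fhs is too widespread to mean much.
- An fdhF beside group 4 hydrogenase genes, particularly in a genome with pflB, often means disposal of formate from fermentation.

Check the molybdenum and tungsten enzyme hits by aligning them with characterised Swiss-Prot proteins in MAFFT and building an IQ-TREE tree. Include nitrate reductases and the complex I subunit NuoG, which are easily confused with them, and inspect about five genes on either side for partner subunits. NuoG shares the fold but lacks the cofactor, so however well a catalytic subunit scores, require cysteine or selenocysteine at the metal-binding position (residue 140 of E. coli FdhF). Exclude well-aligned sequences without it, and leave fragments unresolved.

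Watch for selenocysteine, because Prodigal reads its codon as a stop and can split or truncate real formate dehydrogenases. Check short hits with blastx and translate the full gene, keeping that position, before aligning or discarding them.

Finally, score each MAG as likely, possible or not detected, with completeness alongside, since missing genes may simply be unassembled or unbinned. If you'd rather avoid the command line, DRAM on KBase makes a good first pass. To show actual use, follow up with carbon-13 formate incubations and stable isotope probing.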